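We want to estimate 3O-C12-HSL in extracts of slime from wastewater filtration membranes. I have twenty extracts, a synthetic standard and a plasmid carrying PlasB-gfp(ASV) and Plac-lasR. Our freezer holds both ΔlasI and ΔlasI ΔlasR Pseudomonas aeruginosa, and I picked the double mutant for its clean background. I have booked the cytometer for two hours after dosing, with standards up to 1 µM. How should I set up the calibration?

Switch to the ΔlasI strain before spending any extract. Plac-lasR can provide no detectable LasR activity in this species, so the double mutant could make a signal-rich sample look empty. Findings vary between labs and this warning rests on little evidence, so test it yourself.

1. Give both reporter-carrying strains solvent or 1 µM standard for about six hours. If only ΔlasI lights up, the chromosome is supplying the receptor. Use the double mutant only once it demonstrably responds.
2. Dose uninduced exponential cells with log-spaced standards from 1 nM to at least 10 µM, plus solvent. Your present top standard may not saturate. Confirm a plateau, then add points around the midpoint.
3. Follow a low and a high standard for at least six hours before rebooking the cytometer. GFP(ASV) can have a half-life near six hours here, so it levels off slowly, and weak samples turn on late.
4. Record intensity, fraction ON and growth. Dilute extracts into the rising part of the intensity curve, interpolate, and multiply by the dilution factor.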